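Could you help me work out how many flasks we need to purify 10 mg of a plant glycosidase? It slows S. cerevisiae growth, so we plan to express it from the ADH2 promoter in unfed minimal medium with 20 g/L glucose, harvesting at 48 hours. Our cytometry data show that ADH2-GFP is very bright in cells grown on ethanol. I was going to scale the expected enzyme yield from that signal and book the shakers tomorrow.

Make SSA1 your lead promoter, and size the preparation from a small enzyme pilot in the production medium. Your ethanol signal could overstate expression some thirtyfold, because ADH2 can stay weak when a minimal-medium culture exhausts its glucose and turns to its own ethanol. Any flask count would inherit that error.

First, compare matched, single-locus GFP constructs for SSA1, HXT7 and ADH2, alongside TEF1 and a GFP-free control. Expect SSA1 to peak near your harvest and HXT7 about a day earlier. Buffer the medium, track glucose and ethanol, and sample from early growth to 48 hours, every four hours around depletion.

Analyse the cells fresh. Divide mean fluorescence by the square root of mean forward scatter times mean side scatter, and express this as a percentage above the control. Look for little early signal and a high final level.

Then put the glycosidase behind the best two and measure growth and recovered enzyme. This matters because SSA1 is stress-responsive and supported only by limited reporter data. Divide 10 mg by the purified yield per litre to get your culture volume.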